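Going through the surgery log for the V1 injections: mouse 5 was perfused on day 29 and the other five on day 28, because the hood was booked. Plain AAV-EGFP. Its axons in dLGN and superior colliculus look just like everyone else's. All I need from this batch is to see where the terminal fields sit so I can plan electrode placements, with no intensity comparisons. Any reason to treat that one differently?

No, treat mouse 5 like the others. By four weeks EGFP has filled these axons well, and one more day won't change where the terminal fields sit. Leave day 29 in the log and use all six.

For planning the electrodes, the variation that matters is where each injection landed in V1, because the projections to both dLGN and superior colliculus are retinotopic. Aim for the center of the overlap among mice whose injections best match your intended V1 site. Take coordinates from matched atlas sections, since fixed tissue shrinks, and coat the first probe with DiI to confirm the placement.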